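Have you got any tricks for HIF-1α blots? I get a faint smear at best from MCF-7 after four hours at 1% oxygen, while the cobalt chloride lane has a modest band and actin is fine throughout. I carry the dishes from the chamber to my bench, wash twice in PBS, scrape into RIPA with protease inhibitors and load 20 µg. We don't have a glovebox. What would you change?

You're most likely losing the protein between the chamber and lysis. HIF-1α has a half-life of about five minutes or less once oxygen returns, so the walk and two washes can cost most of your signal. Cobalt keeps working in air, which explains why that lane survives.

Speed matters more than a glovebox, so I'd make these changes:

- Bring ice and lysis buffer to the chamber. Pour off the medium, skip the washes, remove the residue and add buffer within about 30 seconds of opening. Keep to a few dishes per run.
- Lyse in about 200 µL of hot 2% SDS, 50 mM Tris pH 6.8 and 10% glycerol per 6 cm dish, which stops degradation and extracts nuclear protein well. Scrape, heat at 95°C for five minutes and sonicate. Add DTT and dye after the BCA assay, bearing in mind that leftover serum inflates the reading.
- Load 40 to 50 µg on a 7.5% gel and wet transfer for 90 minutes at 100 V, kept cold, with 10% methanol. Incubate with primary overnight at 4°C. Expect a broad band or doublet around 110 to 120 kDa.

The next suspect is that the cells aren't reaching 1% soon enough, since medium takes hours to equilibrate. Use a shallow layer of medium equilibrated overnight in hypoxia. If yours is a sealed modular chamber, flush at 20 L/min for five minutes, repeat after an hour and check the seal.

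To separate these in one blot, run normoxia, hypoxia harvested your old way, hypoxia harvested fast, and four hours of 1 mM DMOG or 150 µM cobalt chloride. If fast lysis restores the band, you're done. If only the chemical control is strong, check the chamber with an oxygen sensor. If that control is weak too, check transfer with Ponceau, then try a knockout-validated antibody.

Freeze lysates in single-use aliquots at -80°C, as the signal tends to fade with repeated thawing.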